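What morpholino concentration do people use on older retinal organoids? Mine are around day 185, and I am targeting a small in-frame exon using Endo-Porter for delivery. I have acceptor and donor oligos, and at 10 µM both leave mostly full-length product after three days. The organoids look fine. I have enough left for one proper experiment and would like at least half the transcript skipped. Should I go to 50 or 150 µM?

Keep 10 µM for now, repeat it weekly, and give it a month. Day three is probably near the bottom of a rising curve. The early peak familiar from monolayers is a poor guide to mature organoids, as is Endo-Porter's usual uptake time. As a rough expectation, a single application gets you to a third by week four, while weekly applications can take you beyond your target. Both concentrations you suggest may brighten the early band, but both exceed the roughly 25 µM level where toxicity starts climbing.

Here is how I would use the batch.

1. Spend a few organoids on a quick titration to pick the better oligo. The two may separate only at levels you cannot use long term.
2. Assay lactate dehydrogenase release and let that decide your working concentration. Appearance alone can miss damage.
3. Divide the rest between one dose and weekly doses, with a control oligo for each. Write down when you replace medium, as this removes available oligo.
4. Sample every week for four weeks or more. Work out 100 × skipped / (skipped + full-length), always beside controls of equal age, because splicing changes naturally with maturation.
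5. If you fall short, extend the culture or dose again before going higher. A curve still rising at the end has not shown you its peak.
6. Cross-check with qPCR for the included form. With near-complete starting inclusion and stable total RNA, its percentage drop should resemble your gel value.
7. Leave phenotyping until late, and measure total RNA and protein too. In-frame skipping can reduce protein, so an exon-specific claim needs an all-isoform knockdown for comparison.

This advice has a small evidence base, so trust your own time course over my fractions. It may not carry over to dividing cells, other chemistries or delivery routes, or products cleared by nonsense-mediated decay.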